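Read hastily, a protein that behaves alike with and without a shape-locking crosslinker suggests that locking hardly matters. But I gather that the two cysteines engineered to receive the crosslinker probably join spontaneously, locking the control too. So omitting a treatment doesn't guarantee me an untreated sample.

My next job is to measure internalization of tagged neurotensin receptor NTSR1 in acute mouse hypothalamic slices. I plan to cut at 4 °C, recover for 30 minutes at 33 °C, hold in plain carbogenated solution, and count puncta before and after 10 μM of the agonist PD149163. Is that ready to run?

My sample could also treat itself, using up the change I want to see. The hypothalamus contains neurotensin, which would be my spontaneous bond, with PD149163 as my crosslinker. In midbrain, slicing probably releases enough peptide to internalize receptors early. If that happens here, I'll report too weak a response.

I'll therefore recover and hold slices in the reversible antagonist SR48692 at 1 μM, switching to drug-free solution only for the baseline stack and agonist application. Carryover doesn't stop midbrain neurons from responding clearly to 10 μM PD149163. As my region differs, I'll first run ordinarily recovered slices alongside, and look for fewer starting puncta and a bigger increase over the hour in the protected ones.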